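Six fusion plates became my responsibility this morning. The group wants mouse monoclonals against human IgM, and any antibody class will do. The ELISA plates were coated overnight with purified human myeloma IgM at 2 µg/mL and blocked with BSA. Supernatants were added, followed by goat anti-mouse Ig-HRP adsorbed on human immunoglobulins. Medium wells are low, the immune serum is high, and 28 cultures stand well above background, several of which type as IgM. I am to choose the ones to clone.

Do those IgM hits need special suspicion? They would in a sandwich built on polyclonal anti-human IgM. Such a serum can hold mouse IgM even after adsorption on mouse Ig, so an anti-mouse Ig conjugate can report IgM secretors whatever they recognize.

Here, though, the human IgM sits directly on the plastic. There is no capture serum in the well to catch the mouse antibody, so that artifact cannot occur. I can read these positives in the ordinary way and keep the existing conjugate. Changing to protein G would only hide IgM clones that the group is happy to have.

My plan is therefore the routine one.

1. I will move all 28 cultures into larger wells and freeze backups as soon as there are enough cells, so that nothing is lost while I test them.
2. I will repeat the ELISA in duplicate on fresh supernatant, with the same medium and immune serum controls. Each sample also gets a well with BSA alone, to remove antibodies that stick to the blocker or plastic.
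3. I will test the repeat positives on a second purified human IgM and on human IgG. A useful reagent should recognize both IgM preparations and leave IgG alone, which weeds out binders to light chains or to this myeloma's idiotype.
4. I will titrate the survivors and record their isotypes, remembering that signal reflects antibody concentration as well as binding strength.
5. I will stain IgM-positive and IgM-negative cells to learn which antibodies recognize the native protein.
6. I will clone the best cultures by limiting dilution and screen the subclones with this same ELISA.

The IgM-class hits compete on equal terms with the others. I can start expanding the cultures this afternoon and coat the repeat plates before I leave.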